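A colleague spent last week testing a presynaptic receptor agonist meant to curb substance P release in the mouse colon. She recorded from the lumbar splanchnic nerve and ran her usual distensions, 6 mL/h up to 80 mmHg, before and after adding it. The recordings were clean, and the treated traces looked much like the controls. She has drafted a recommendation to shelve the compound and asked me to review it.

Shelving it is premature. Those brief ramps evoke firing without detectable help from substance P, leaving her agonist little to inhibit. She should record two 40 mmHg reference ramps, add agonist or vehicle, and distend once to 120 mmHg at 1 mL/h, aiming for 10 minutes. Firing above rest is then scaled to the second reference's peak increase. Under that sustained load, an effective inhibitor should remove around a third of the response. Because supporting evidence is sparse, she should confirm that 10 µM aprepitant, which blocks NK1 receptors, reduces firing in her hands.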